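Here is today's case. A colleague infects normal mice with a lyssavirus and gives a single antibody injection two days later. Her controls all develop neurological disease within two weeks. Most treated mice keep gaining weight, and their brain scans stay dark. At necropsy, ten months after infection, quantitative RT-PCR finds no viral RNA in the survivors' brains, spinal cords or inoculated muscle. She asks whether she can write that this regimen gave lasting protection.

When would you doubt her? You would doubt her if she had counted healthy mice just after the controls died. One dose sometimes only buys time, even with an intact immune system. Virus lingers where it was injected, can surge two or three weeks after treatment, and can kill beyond the two-month mark. Labs disagree on how often that happens, so you check it in your own model.

But look at her necropsy date. Ten months is well past those late deaths, and the antibody is essentially gone. She also tested the likely hiding places with an assay more sensitive than imaging. Her observation was long enough to tell delay from protection.

So go ahead in the ordinary way. Include every animal, draw Kaplan–Meier curves, run a log-rank test, and report final survival with its confidence interval. She can call that lasting protection for this virus, dose and treatment day. Other days would need their own groups, although earlier usually works better.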